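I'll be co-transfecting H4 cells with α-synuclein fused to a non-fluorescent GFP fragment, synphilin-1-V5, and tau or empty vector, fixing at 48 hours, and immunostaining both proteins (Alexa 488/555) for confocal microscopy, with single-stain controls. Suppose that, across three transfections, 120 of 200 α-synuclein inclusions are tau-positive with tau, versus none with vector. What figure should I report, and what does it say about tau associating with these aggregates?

Report that 60% of α-synuclein inclusions were tau-positive (120 of 200), versus none with empty vector. Give the mean and spread across the three transfections too, since those are your independent replicates. The result shows that tau colocalizes with a majority of the inclusions in this model.

The GFP fragment contributes no fluorescence, the single-stain controls check bleed-through, and the negative vector samples show that the tau antibody isn't simply sticking to inclusions.

Could the inclusions be trapping tau just because it is abundant? That is possible, but it concerns why tau is there and would leave the count unchanged. It would matter if you claimed that recruitment is selective for tau, which would require comparison with an unrelated cytoplasmic protein expressed at a similar level. Confocal overlap also cannot establish direct binding. For the question you are asking, you can write that co-expressed tau was present in 60% of α-synuclein inclusions in H4 cells expressing synphilin-1, consistent with its association with these aggregates.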